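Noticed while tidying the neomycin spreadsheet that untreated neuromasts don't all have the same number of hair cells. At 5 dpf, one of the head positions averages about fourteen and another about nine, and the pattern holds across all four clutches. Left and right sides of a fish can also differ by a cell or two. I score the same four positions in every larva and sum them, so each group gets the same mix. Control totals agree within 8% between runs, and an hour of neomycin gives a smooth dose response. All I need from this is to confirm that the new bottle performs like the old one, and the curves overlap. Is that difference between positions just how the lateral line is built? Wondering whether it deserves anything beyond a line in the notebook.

Yes, that's how the lateral line is built. Neuromasts at different positions form at different times and grow to different sizes, so averages of fourteen and nine at 5 dpf are ordinary, and seeing the same pattern in four clutches fits that. Each neuromast also adds hair cells on its own schedule, in pairs from a dividing precursor, so a cell or two between left and right is expected.

Summing the same four positions in every larva already takes care of it. With control totals within 8%, a smooth dose response and overlapping curves, you have what you needed, and there's no reason for another experiment.

A line in the notebook will do, alongside the four positions and both lot numbers: "Baseline hair cell counts vary by position, consistently across four clutches; same four neuromasts summed per larva; old and new neomycin give overlapping dose responses." You can start using the new bottle.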